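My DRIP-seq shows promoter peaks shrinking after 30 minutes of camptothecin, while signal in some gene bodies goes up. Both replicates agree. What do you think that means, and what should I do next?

My best bet is that the hybrids are following a redistribution of RNA polymerase II. Camptothecin can deplete promoter-proximal polymerase, while trapped Top1 impedes elongation and unrelieved negative supercoiling favors hybrids within genes. Your pattern fits that well, but two other explanations would also reproduce across replicates.

The main one is normalization, because scaling to total reads makes unchanged promoters appear to shrink when signal rises elsewhere, and vice versa. The other is that some of the gene body gain is background, which takes a larger share of the library when real peaks fall.

I'd start with DRIP-qPCR on three falling promoters, three rising gene bodies and two negative regions, each with and without RNase H before the IP. Leftover unamplified material is ideal. If percent input moves in both directions and RNase H removes the signal, the redistribution is probably real. If only one change holds up, repeat the sequencing with a fixed proportion of Drosophila cells added before lysis and scale to those reads.

Once it is confirmed, I'd work through the following:

- Sort the existing data by gene length and expression. Gains in long, highly expressed genes would support a topological cause, while gains just downstream of shrinking peaks would suggest polymerases stalling early in elongation.
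- Collect samples at 0, 5, 15, 30 and 60 minutes, plus 30 to 60 minutes after washout. Promoter hybrids can rise within minutes and then fall, so you may have missed an early peak. If you lyse straight from the drug, first test whether 15 drug-free minutes raises the signal, and if so include that interval at each treatment time. It lets trapped Top1 reseal nicks that probably allow hybrids to unwind during extraction.
- Measure Pol II by ChIP-qPCR at the same sites, or nascent transcription by TT-seq. Parallel losses at promoters would point to reduced transcription, while more hybrid despite less transcription would suggest increased formation or persistence.

If you fragmented with restriction enzymes, check the cut sites before designing primers, since one fragment can span both a promoter and the early gene body. Where they can't be separated, sonication-based, strand-specific DRIP will improve resolution and reveal any antisense hybrids.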